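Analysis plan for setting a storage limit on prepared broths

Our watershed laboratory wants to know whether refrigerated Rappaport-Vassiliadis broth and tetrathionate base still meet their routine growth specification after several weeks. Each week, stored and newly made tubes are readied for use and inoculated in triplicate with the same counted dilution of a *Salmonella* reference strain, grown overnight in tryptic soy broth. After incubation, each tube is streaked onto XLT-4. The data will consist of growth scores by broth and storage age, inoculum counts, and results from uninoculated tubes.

Each tube will be scored from its own plate, and an absence of growth will be taken at face value as a failure to recover the strain.

That reading would need more care if we were deciding whether a field swab contained *Salmonella*. Cells from surface water can go undetected in both broths yet grow from the pre-enrichment on XLT-4, so field negatives require that direct plate. In this design, the inoculum is a healthy overnight culture whose presence and viability are established by counting. There is no environmental population to overlook, and no bypass route is needed.

A week's run will be valid if the inoculum count is within specification, the newly made broths support growth, and the uninoculated tubes stay sterile. Invalid runs will be repeated. For each medium, the storage limit will be the greatest age at which all replicates pass, provided that every earlier age also passed and the manufacturer's limit is not exceeded. The conclusion will concern the routine growth specification only, since a healthy strain does not measure recovery of stressed cells.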